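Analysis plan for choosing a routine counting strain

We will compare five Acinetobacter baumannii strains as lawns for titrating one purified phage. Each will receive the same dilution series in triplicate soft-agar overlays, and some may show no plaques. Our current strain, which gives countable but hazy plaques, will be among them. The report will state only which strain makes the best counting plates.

Blank lawns mislead when they are used to declare resistance, since some A. baumannii strains support phage replication in broth without showing plaques. Our endpoint, however, is plaque formation itself. A strain without plaques is useless for counting, whatever it does in liquid, so overlays alone answer the question.

For each strain, we will calculate titre as plaques ÷ (millilitres plated × dilution) and average the replicates. Blank strains will be listed as "no plaques". We will adopt the strain with the highest consistent titre among those whose plaques are easy to read.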